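Dear colleague,

Someone tracking injected cells by PET would naturally take radioactivity in bone to mean that cells had arrived. But dying cells shed their metal label, which reaches bone unaccompanied unless a binding drug clears it. A signal that can outlive its attachment needs independent evidence that its owner is present. This brings me to your project.

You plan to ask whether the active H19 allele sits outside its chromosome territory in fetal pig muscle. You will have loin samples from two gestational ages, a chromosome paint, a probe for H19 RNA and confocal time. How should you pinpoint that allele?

Your probe, too, follows something detachable, which can appear where its source never went. Read the allele for the cells and the transcript for the metal. Most single H19 spots in this tissue lie away from both loci, probably through migration, so displaced RNA could pass for a gene looping out. You have no clearing drug, so you must see the gene directly.

Until RNA–DNA FISH shows coincidence, even one tidy spot locates only RNA. Develop the RNA signal with tyramide, then denature and add a locus probe with your paint. Expect many spots beyond 1 µm from either allele, and don't assume that the nearest made them. Instead, tag the paternal copy with nascent IGF2 RNA, and score the other, presumably maternal DNA signal against the territory.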